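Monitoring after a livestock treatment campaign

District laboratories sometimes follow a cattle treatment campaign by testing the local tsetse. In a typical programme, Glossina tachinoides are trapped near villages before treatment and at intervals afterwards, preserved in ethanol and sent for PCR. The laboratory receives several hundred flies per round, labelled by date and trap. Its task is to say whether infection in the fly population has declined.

A positive PCR arises either from parasites established in the fly or from parasites it recently drank. Treating cattle quickly reduces the second source, so whole-fly results can fall while infected flies remain just as common.

The two sources are best separated before extraction. DNA from an infected meal is reportedly detectable in the abdomen for up to eight days, but in the head for just 24 hours. With meals about three days apart, even an apparently empty gut may carry it.

In every round, cut off the head and proboscis with a new blade and set the body aside. Freeze the head in liquid nitrogen, crush it, purify on a column and elute in about 60 µL. Screen by ITS1 PCR for T. vivax, T. congolense and T. brucei. The last appears in heads much more frequently than salivary gland dissections would predict. Sodalis is detectable in the same eluate.

Head positivity remains a proxy, which misses midgut-only infections and cannot establish transmissibility. The clearance estimates are preliminary and may lengthen with more sensitive assays, so keep the assay constant and compare paired tissues in a subset.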